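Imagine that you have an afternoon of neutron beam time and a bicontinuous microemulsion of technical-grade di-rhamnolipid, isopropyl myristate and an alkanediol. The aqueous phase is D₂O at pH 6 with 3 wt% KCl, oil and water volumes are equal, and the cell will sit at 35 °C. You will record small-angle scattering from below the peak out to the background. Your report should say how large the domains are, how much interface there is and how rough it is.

All three answers will seem to come easily, but they deserve different treatment. Fit the peak alone with the Teubner–Strey model, which gives you the period d, twice the domain size, and the correlation length ξ.

Now subtract the background and fit the tail to the Porod form, I = Kq⁻⁴exp(−q²t²). The area per volume is S/V = πφ(1−φ)K/Q, with Q the invariant and φ the oil fraction, here one half. Plot q⁴exp(q²t²)I against q, and at this pH and salinity you will see a plateau. Reassuring, isn't it? Yet with this surfactant, plateau and all, the roughness t comes out at half or less of the usual ethoxylate values, and S/V is somewhat high for the domain size. The bulky, hydrogen-rich sugar heads may add scattering that the model omits, or the film may really be different.

So compare your S/V with the rough estimate 14φ(1−φ)/d. An excess beyond fit and background uncertainty shows the discrepancy without telling you which number is right. Write "apparent" beside t and S/V, make no claim of a sharp interface, and build your report on d and ξ.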